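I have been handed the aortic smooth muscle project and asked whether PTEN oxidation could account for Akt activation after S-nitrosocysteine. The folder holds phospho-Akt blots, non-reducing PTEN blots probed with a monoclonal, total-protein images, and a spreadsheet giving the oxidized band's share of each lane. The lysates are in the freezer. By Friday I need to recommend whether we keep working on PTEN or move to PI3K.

That spreadsheet could make me dismiss PTEN wrongly. This oxidant can leave PTEN poorly recognized by the antibody, making oxidized/(oxidized + reduced) too small. I'll calculate R, the reduced band divided by total-protein stain, and compare phospho-Akt with 100 × (1 − R_dose/R_untreated).

The effect is known from just one antibody and cell type, so I'll test ours by splitting lysates among vehicle, 20 mM DTT and 20 mM ascorbate. If only DTT restores the band, and the ascorbate works on a known S-nitrosothiol, disulfide oxidation is likely and PTEN remains a candidate.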